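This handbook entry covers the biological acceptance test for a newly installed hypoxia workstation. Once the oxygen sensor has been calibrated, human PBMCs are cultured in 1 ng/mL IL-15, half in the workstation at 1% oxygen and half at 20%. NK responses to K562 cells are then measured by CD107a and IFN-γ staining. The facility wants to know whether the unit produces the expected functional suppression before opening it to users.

1. Keep PBMCs whole, because enriched NK cells show little suppression here.
2. Challenge on day 3 for five hours at the assigned oxygen. Both responses should be lower in hypoxia.
3. Never fail the unit on day 7 staining. By then CD107a equalizes and IFN-γ reverses, the latter apparently because dividing controls lose cytokine output.
4. Test week-old cultures by target death, since killing remains impaired.
5. Compare both days in a few donors before setting acceptance limits, because the evidence for this timing is limited.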